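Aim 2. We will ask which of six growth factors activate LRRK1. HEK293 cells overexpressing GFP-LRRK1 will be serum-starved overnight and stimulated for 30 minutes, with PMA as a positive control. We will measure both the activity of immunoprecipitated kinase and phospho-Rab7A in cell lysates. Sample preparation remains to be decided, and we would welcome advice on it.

Review: Background stimulation by serum is the obvious objection, and the starvation step answers it. My concern is that one readout requires a functional state to outlast the destruction of the cell. Reagents that disperse membranes can also disturb the weak interactions on which activity depends, without any fall in protein recovered.

If that happened here, a modest response could be too faint to detect on the beads, even as phospho-Rab7A rose in the cells. You might discard a real activator, or credit its effect to another kinase.

Please specify the detergent for each readout. LRRK1 isolated in 1% Triton X-100 is recovered normally but has low activity, possibly through disruption of a multimer. For the pull-downs, write in 0.3% CHAPS and Triton-free washes. Digitonin at 1% likewise keeps activity closer to the recombinant level, but costs more. The evidence is preliminary, so include a pilot comparing Triton and CHAPS against recombinant enzyme, and look for roughly sevenfold activation by PMA in CHAPS. For the lysate blots, use Triton on parallel dishes. The milder detergents extract about 50% less Rab7A, so raw signals must never be compared between buffers.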